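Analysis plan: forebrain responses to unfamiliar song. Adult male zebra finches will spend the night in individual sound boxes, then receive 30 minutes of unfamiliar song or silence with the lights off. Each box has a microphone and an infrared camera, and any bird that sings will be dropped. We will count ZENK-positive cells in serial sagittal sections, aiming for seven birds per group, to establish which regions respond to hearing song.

Measured stillness will determine inclusion and sample size. Playback can set half or more of finches hopping even in darkness, and hopping induces ZENK around the song nuclei, which could then be mislabeled as auditory. We will pilot the fraction p that stay awake, silent and still, then test 7/p birds, or fourteen for playback if half qualify. Movement during the session and preceding hour will be scored blind. One cutoff, derived from resting controls before viewing sections, will govern both groups, with exclusions reported. Regions count as hearing-responsive when still listeners exceed still controls.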